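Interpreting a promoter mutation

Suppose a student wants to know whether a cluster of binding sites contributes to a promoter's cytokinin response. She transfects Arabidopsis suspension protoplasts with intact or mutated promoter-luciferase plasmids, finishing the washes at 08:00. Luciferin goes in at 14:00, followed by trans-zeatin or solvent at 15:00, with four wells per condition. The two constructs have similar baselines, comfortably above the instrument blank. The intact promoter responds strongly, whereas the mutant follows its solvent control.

A hasty verdict that the flat trace is a timing artifact would throw away a sound result. Such artifacts arise when transfected protoplasts rest overnight. Luciferase made without hormone builds up and probably swamps the new signal, so that a responsive promoter looks inert.

Here, however, substrate was added six hours after the washes and hormone at seven. Moreover, the intact promoter rose clearly from the same starting brightness, so a comparable response from the mutant would have been visible. The ordinary interpretation holds: the mutation impairs cytokinin induction in these cells.

The analysis proceeds in the standard way. The student confirms that paired wells agreed before treatment, then takes the area under each curve over a common period after treatment. Dividing the treated area by the solvent area gives fold induction, and subtracting the solvent area gives hormone-specific activity. She reports both for each construct, with their variation across independent transfections. If the pattern repeats, she can conclude that the sites are needed for the normal response. Her schedule requires no change.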